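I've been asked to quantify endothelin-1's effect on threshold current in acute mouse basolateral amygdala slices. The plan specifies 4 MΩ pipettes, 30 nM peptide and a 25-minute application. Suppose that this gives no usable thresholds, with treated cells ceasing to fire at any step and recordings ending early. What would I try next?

I'd be dosing an entire tissue heavily and losing the measurement along with the response. Excessive exposure can disable a preparation and masquerade as strong suppression. I'm reminded of mosquito cells so damaged by one virus that a second barely grows, probably through cell death, though it looks like specific exclusion.

My weak point is the slice's vasculature. Endothelin-1 constricts it from 1 nM up, recordings fail, probably through motion, and spikes go. I mustn't write that down as neuronal receptor signaling.

So I'll drop below the vascular threshold, to 200 pM on fresh slices. I'll image a large vessel, go lower if it narrows, and require series resistance within 15% for 30 minutes. Firing should fall only partly, and I won't raise the dose to enlarge the effect.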